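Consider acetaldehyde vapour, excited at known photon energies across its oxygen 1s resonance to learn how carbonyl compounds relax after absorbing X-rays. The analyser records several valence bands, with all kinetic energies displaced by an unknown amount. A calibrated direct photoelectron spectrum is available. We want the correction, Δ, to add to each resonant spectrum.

Energy conservation places a level of binding energy BE at the measured position KE = hν − BE − Δ. Hence Δ = (hν − BE_ref) − KE_ref.

An observed peak, however, comprises vibrational levels weighted by intensity. Core-excited nuclear motion changes those weights, potentially burying even a sharp origin. If the chosen feature really lies at BE_ref + ε, the formula returns Δ + ε.

Knowing the origin precisely cannot reduce ε, whereas an unchanged envelope makes it vanish. Therefore overlay resonant and direct bands at matched resolution, choose the least changed, and take BE_ref from its corresponding direct peak.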